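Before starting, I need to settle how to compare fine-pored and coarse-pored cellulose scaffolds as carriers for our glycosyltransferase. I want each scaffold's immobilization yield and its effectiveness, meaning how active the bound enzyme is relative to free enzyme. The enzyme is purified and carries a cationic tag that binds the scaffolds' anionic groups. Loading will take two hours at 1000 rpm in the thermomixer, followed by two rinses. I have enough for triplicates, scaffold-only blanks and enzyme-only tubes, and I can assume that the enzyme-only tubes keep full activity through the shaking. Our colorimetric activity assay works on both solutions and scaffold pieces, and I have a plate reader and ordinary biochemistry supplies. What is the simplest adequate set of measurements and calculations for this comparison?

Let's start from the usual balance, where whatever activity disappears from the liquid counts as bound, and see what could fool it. Any inactivated enzyme would be scored as bound. Do your enzyme-only tubes exclude that? They show that shaking is harmless without a scaffold, but in the loading tubes the enzyme spends two hours being driven against a moving, charged solid. Some could be damaged there and remain dissolved. The missing activity would then overstate yield, and dividing by it would understate effectiveness. This is a risk rather than a certainty, but fine and coarse pores expose different surfaces, so we cannot expect the error to cancel.

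Because the enzyme is purified, protein concentration tells us how much remains in solution regardless of its condition, and that costs one Bradford plate.

So I would load equal scaffold masses in triplicate and pool each supernatant with its two rinses. Measure total protein and activity in the starting solution and each pool, subtracting the scaffold-only blanks, and assay the rinsed pieces under the same conditions. Look for precipitate, which would falsely count as bound protein.

Take the bound amount as starting protein minus pooled protein, and divide it by starting protein for yield. Multiply the bound amount by the starting units per milligram, and divide the piece's activity by that product for effectiveness. A fall in the pool's units per milligram would reveal inactivation in solution, but base both figures on protein either way.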